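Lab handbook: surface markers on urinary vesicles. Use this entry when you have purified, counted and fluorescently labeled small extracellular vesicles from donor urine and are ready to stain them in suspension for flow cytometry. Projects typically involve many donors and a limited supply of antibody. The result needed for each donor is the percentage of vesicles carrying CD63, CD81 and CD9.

1. Stain 10^7 vesicles in both 25 and 100 µL at equal antibody concentration. Small reactions can undercount CD63 roughly fourfold.
2. At both volumes, test 2.5–20 µg/mL with matched isotypes, and inputs down to 2.5 × 10^6. Extra antibody alone may not reveal undercounting.
3. Repeat for every marker, because CD81 and CD9 can be unaffected.
4. Keep the cheapest condition where more volume, more antibody and fewer vesicles cannot raise the percentage positive. This guidance comes from melanoma vesicles, so urine needs its own check.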